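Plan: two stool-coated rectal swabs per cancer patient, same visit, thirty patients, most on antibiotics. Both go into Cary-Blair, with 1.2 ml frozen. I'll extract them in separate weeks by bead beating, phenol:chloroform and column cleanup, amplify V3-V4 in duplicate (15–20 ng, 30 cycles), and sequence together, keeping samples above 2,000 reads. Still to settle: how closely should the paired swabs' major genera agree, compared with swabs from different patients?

Let's start with what the swabs, buffers, columns and PCR mix add: a little bacterial DNA. If even a tenth of our 15–20 ng is bacterial, we have roughly a million 16S copies, against perhaps tens to thousands from reagents. To shift major genera, contamination would need to reach several percent. Antibiotics lower bacterial load, but stool-coated swabs should usually stay well clear of that. A blank swab in medium with each extraction will help flag exceptions.

Next, Cary-Blair keeps organisms alive, so Enterobacterales could grow during a warm delay. It is nutrient-poor, though, and both swabs share the same handling, so prompt freezing leaves little room for divergence. Any agar or phenol carried along could inhibit PCR, but the column removes most of it, and identical bead beating gives both swabs similar lysis bias despite the separate weeks.

We should therefore expect paired swabs to agree closely, and much better than swabs from different patients. As rough estimates, major genera should fall within 5–10 percentage points, with Bray-Curtis dissimilarities of 0.1–0.2 within pairs versus 0.6–0.9 between patients. At 2,000 reads, counting error on a 20% genus is only about one point. Unrelated patients dominated by the same genus may occasionally look alike.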